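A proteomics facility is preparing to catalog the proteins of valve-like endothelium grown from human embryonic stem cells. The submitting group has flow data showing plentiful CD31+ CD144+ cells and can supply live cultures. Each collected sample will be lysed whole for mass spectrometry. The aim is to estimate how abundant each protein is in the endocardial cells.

A pooled lysate reports the average of the cells that went into it. Here, CD31 and CD144 admit both endocardial and vascular endothelium, whatever the protocol is called.

Let f be the vascular share, and let E and V be a protein's abundance per endocardial and vascular cell. Assuming similar total protein per cell, the measurement is approximately

M = (1 − f)E + fV.

Writing r = V/E gives M/E = 1 + f(r − 1). If f were 0.25, a protein with r = 9 would read three times too high, while one exclusive to endocardium would read a quarter too low. Replication cannot remove this bias. Bringing M toward E for all proteins requires lowering f before lysis.

That calls for a marker to reject vascular cells, which is CLDN5, and one to retain endocardium, which is LEPR. The positive marker must cover valve cells, or selection changes what E represents. NPR3 fails that condition because it marks chamber endocardium but not valve. The procedure follows.

1. Validate antibodies to extracellular epitopes on unfixed cells, with a vascular positive control. An antibody to the CLDN5 cytoplasmic tail would reject nothing.
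2. Label for viability, CD144, LEPR and CLDN5, and gate live, single CD144+ cells.
3. Draw both subtype boundaries from fluorescence-minus-one controls. Estimate f in each batch from the CLDN5+ share.
4. Sort LEPR+ CLDN5− cells to approximate E and CLDN5+ cells to approximate V. With poorly resolved LEPR, collect CD144+ CLDN5− cells and verify LEPR enrichment later.
5. Confirm by qPCR that CDH5 is shared, that LEPR, ART4 and TMEM108 are higher in the first fraction, and that CLDN5, A2M and PREX2 are higher in the second. Otherwise, seek new surface markers in separate fetal valve, chamber and vascular single-cell clusters.

The markers come from human fetal RNA data, and the sort is only lightly tested, so try it on this line first. Even then, E describes fetal-like, endocardial-enriched cells, with valve and chamber types unresolved.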